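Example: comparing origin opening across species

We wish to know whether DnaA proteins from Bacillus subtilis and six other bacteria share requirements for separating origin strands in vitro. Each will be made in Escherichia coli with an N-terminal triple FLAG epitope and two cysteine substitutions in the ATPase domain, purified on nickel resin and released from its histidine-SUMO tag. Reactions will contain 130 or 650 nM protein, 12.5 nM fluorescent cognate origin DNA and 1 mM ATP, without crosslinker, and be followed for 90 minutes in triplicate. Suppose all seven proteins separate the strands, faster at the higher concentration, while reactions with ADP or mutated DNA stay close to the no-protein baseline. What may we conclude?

Let's start with what we added to the proteins. The two cysteines could form disulfides even without crosslinker, stabilising oligomers and promoting opening. To explain our result, though, oxidation would have to create activity in seven different proteins while preserving dependence on both ATP and DNA sequence. That is unlikely. The acidic triple FLAG could alter DNA binding or assembly, but it sits at the end remote from the DNA-binding domain, and every protein remains active, so at most it probably shifts rates.

Next we ask whether something carried over from the nickel purification could generate fluorescence. A nuclease, or a buffer effect on the dye, should also show up with ADP. A contaminating helicase would need ATP, but should also act on mutated DNA. Both controls stay near baseline, leaving little room for either explanation.

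We may conclude that all seven DnaA proteins separate their cognate origin strands in vitro, more rapidly at higher concentration, and share a requirement for ATP rather than ADP and for the DNA elements we mutated. This supports a conserved opening mechanism. It does not show that ATP hydrolysis is required, rank the native proteins' rates or establish that these components suffice in cells.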